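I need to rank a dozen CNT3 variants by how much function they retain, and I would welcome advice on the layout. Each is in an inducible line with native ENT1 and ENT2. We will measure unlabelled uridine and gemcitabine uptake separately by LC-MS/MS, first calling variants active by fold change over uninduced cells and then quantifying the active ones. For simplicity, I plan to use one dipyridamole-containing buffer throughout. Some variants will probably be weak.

Mass spectrometry counts a cell's own uridine together with the uridine you supply, whereas gemcitabine has no native pool. One buffer may therefore not suit both. Dipyridamole can raise uridine controls severalfold, possibly by blocking exit of that pool, although this is unproven. Weak variants could then fall below your fold-change cutoff and appear to have selectively lost uridine transport.

Before screening, test induced and uninduced wild-type cells with each substrate under three conditions: no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole. Begin with 10 µM uridine for 10 minutes and 1 µM gemcitabine for 5 minutes. Include substrate-free blanks in each condition to spot retained uridine, and calculate ratios without subtracting them.

Pick the highest induced/uninduced ratio separately for each substrate. That will probably mean nitrobenzylthioinosine for uridine and dipyridamole for gemcitabine. Hold those choices constant across variants.

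Rank the active variants by clearance, which is (induced rate − uninduced rate)/substrate concentration, at a time when uptake is linear. Express each relative to wild type measured with the same substrate and inhibitor.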